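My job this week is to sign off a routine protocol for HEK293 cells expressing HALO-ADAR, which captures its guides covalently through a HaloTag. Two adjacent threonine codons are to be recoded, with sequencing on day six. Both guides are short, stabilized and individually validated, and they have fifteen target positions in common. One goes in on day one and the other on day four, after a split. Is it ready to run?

I keep returning to the three-day wait between reagents aimed at one patch of sequence. A wait like that supposes that the first arrival blocks the second. But when the product outlasts the encounter, the maker needn't remain attached, however sturdy it is chemically.

The covalent bond here joins guide to enzyme, and says nothing about guide to transcript. So the wait may buy nothing, while growth and RNA turnover erode the first edit. By day six I could wrongly rate the first guide as weak.

With SNAP-ADAR, short guides appear to edit and then release the RNA, so overlapping pairs can go in together. I only suspect the same with this tag, and will ask for a pilot first. Both guides go into one mix at their validated doses, with sequencing two days later. Control wells get each guide plus a non-overlapping HALO-recruiting guide, matched for total dose. Unless the overlapping pair falls short of those controls, I'll replace the two deliveries with one.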